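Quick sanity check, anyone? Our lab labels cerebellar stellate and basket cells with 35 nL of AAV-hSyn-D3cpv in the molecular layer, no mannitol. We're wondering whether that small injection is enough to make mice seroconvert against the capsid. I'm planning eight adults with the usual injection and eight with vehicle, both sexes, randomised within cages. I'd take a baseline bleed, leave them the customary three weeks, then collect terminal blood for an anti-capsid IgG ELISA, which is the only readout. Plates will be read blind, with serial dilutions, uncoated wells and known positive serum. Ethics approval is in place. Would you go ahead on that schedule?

Thirty-five nanolitres is very little, and the brain is not immunologically uniform. Virus confined to parenchyma tends to provoke less antibody than virus reaching the meninges, cerebrospinal fluid or blood. The molecular layer lies just under the pia, so reflux could give some mice more peripheral exposure than others. However, you are asking what your usual injection does, and that variation belongs in the answer. The same goes for leaving out mannitol.

I did wonder about borrowing the three weeks from a labelling schedule, since sensor expression and antibody production run on different clocks. Here they are compatible. Capsid is present from the moment of injection, and a primary IgG response is normally detectable within two to three weeks. A weak response might still be rising, so a negative would mean no detectable seroconversion by day 21, but that is the interval your mice customarily experience. As the ELISA is your only readout, it doesn't matter whether D3cpv expression has plateaued.

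The mice themselves won't be identical either. Some could have existing cross-reactive antibody, which the baseline bleed will reveal. Sex and cage could influence titres, but you have included both sexes and randomised within cages. Meaningful transfer to vehicle-injected cage mates is unlikely with so little of a nonreplicating vector, and their paired samples would show a rise if it happened. Sticky sera are covered by uncoated wells, an assay failure by the positive serum, and differences in response strength by the dilutions.

Eight treated animals won't give a precise seroconversion rate or exclude an occasional responder, but they are a reasonable number for finding out whether this commonly happens. Binding IgG also isn't the same as neutralising activity, though you don't need neutralisation to establish seroconversion.

So yes, I would go ahead on that schedule, with the baseline bleed and terminal collection at three weeks just as you have planned them.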